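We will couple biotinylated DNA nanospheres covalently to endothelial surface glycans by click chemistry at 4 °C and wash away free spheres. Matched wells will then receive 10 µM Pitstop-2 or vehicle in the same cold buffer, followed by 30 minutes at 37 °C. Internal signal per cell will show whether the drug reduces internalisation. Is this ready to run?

A lone inhibitor comparison can mislead when the drug also changes how much material reaches the step under study. The nuclease inhibitor mirin, for example, protects reversed DNA replication forks but possibly also encourages their formation, exaggerating the apparent destruction.

The equivalent danger with nanospheres is that endocytosis inhibitors, given first, can reduce binding even to synthetic anchors, so poor loading passes for blocked entry. For that, the drug must have a chance to influence attachment. In this draft, attachment is finished and covalent before treatment, and no free spheres remain. Both groups start with the same load, so the plan can run as written.

1. Couple and wash all wells together in the cold.
2. Add drug or matched solvent, and warm for 30 minutes.
3. Report background-subtracted internal signal relative to vehicle as the drug's effect on internalisation of prebound spheres.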